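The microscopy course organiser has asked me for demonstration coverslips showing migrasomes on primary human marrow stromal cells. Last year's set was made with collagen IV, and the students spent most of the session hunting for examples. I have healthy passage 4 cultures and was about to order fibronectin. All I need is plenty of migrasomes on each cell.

Migrasomes grow on fibres left wherever a cell's edge retreats, and in stromal cells that happens even without crawling. Shopping for a migration substrate would therefore overlook part of my supply. I will use poly-L-lysine at 5 µg/cm², which probably pins those fibres down better, then fix at 24 hours and look right around each cell. I expect more per cell than on fibronectin or collagen IV, but the evidence is slim, so I will compare median counts against fibronectin coverslips before making the class set.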